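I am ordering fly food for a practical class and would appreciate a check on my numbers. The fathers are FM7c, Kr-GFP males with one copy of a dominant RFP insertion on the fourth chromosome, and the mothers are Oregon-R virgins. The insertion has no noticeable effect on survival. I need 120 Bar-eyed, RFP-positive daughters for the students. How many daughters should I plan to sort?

The standard calculation doubles the number wanted, and its weakness is that it assumes the fourth chromosome is inherited independently of the X balancer and has no bearing on survival. That fails with the Tubby-marked FM7-A, whose X tip and rDNA have been translocated onto an unmarked fourth. Daughters that get a marked fourth from an FM7-A father are short of one X tip and can be considerably scarcer than expected.

Your fathers carry FM7c, however, and the evidence for that translocation does not implicate other FM7 balancers. Their RFP-negative fourth is an ordinary chromosome, so doubling is right for you.

Every regular daughter will inherit FM7c from her father, and about half will inherit RFP. Sorting 240 daughters should therefore give about 120. Because chance will leave you slightly short nearly half the time, raise enough for about 280 daughters, or roughly 560 flies counting their brothers. Set up the cross as you described and keep the RFP-positive females. There is no reason to change balancers or add test crosses.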